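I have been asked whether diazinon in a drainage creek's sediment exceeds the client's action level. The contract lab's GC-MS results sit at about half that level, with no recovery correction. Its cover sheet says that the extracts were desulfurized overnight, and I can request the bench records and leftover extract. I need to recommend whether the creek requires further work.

If they used copper, I could be tempted to assume most diazinon vanished and declare an exceedance. First I need the particle size, because the severe losses belong to fine powder. Acid-activated, well-rinsed 10–40 mesh granules preserve around 85–90% in solvent, even refrigerated overnight. Dividing by 0.85 would bring these results to only about 60% of the limit. I will confirm mesh, rinses and temperature. Since that recovery is unproven in sediment extracts, I will also request a spiked extract, with native diazinon subtracted, before signing.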